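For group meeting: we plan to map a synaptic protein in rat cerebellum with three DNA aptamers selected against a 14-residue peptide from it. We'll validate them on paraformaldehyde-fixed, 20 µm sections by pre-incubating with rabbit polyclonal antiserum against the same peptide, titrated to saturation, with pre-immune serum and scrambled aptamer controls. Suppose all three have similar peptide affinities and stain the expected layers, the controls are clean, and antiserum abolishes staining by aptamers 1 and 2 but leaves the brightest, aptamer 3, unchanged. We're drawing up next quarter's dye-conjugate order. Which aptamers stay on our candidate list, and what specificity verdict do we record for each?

We want to know whether each aptamer binds our protein, but the experiment reports whether rabbit antibodies get in its way. For aptamers 1 and 2, those readings agree well. Staining disappears with immune serum, survives pre-immune serum and falls in the expected layers, while clean scrambled controls argue against general DNA or dye stickiness.

For aptamer 3, we might blame poor antibody penetration into 20 µm sections, but complete loss of the other two signals argues against that. Displacement of antibody by a much tighter binder is also unconvincing, given the similar peptide affinities. A clipped image could conceal some reduction in our brightest stain, although it would hardly conceal the near-total block seen with the others.

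The harder question is whether saturating antiserum covers everything an aptamer could recognise. Fourteen residues is a short stretch, and a bound antibody would often obstruct all of it, which makes off-target binding a real possibility. Yet an antipeptide serum can be dominated by antibodies to a few residues at one end, and saturation only means that those sites are full. An extended peptide spans nearly five nanometres, so a small aptamer might bind the other end. It might also recognise a conformation or fixed form of the protein that the antibodies and the other aptamers miss. Either would leave genuine staining unchanged. Brightness and layer pattern cannot settle this, because an abundant unrelated synaptic protein could produce both.

We will keep all three on the list, recording 1 and 2 as specificity supported by competition, and 3 as not competed, specificity unresolved. Conjugates of 1 and 2 can go on the order. Before buying 3 in quantity, we will test our existing stock on identically fixed rat cerebellar neurons with and without verified knockdown of the protein. We are fairly confident about the first two, and could see the third going either way, which is why this result alone should not remove it.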